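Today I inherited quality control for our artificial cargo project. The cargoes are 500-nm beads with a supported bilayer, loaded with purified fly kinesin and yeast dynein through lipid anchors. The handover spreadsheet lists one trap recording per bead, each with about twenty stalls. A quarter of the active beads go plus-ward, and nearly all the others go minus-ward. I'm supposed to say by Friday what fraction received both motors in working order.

My first impulse is to answer "almost none". But what could each recording see? Only motors near the underside reach the microtubule, and once they engage, the bead probably stays facing that way. A properly loaded bead could give exactly these traces. Longer recordings would mostly repeat the same observation.

I need to turn the beads over. I'll record a few stalls, lift the bead into open solution, drop the trap briefly while following it, then catch it and return to the same microtubule. Each active placement gets one spreadsheet row, and a bead passes once it has clear stalls both ways.

Using p = 0.25, the chance of wrongly failing a good bead is 0.25ⁿ + 0.75ⁿ, so I need up to eleven placements to get under 5%. If all are well loaded, 2p(1−p), about three in eight, should flip on the second placement.

I'm assuming similar beads and independent orientations, and I don't know whether our anchors behave like native attachments. I'll measure the flip rate before anyone changes the loading recipe.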